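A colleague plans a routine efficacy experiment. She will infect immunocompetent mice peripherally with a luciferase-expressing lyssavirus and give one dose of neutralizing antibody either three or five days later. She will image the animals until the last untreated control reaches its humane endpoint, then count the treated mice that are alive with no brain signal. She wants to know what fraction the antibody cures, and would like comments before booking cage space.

Book the cages to about day 100, and judge each dosing group then. With some lyssaviruses, one antibody dose can postpone death without preventing it. Mice look well and have clear brain scans while virus keeps replicating at the inoculation site, and it can surge in the brain two to three weeks after dosing. Your endpoint would count those mice as cured. Labs have had mixed results, so test for this by comparing survival at the last control death with final survival.

Image the inoculation site and spine as well as the brain, three times weekly for two weeks, then weekly until every site is negative at least twice running. Continue recording weights and clinical signs after imaging stops.

Scans miss low burdens, so any claim of clearance needs terminal quantitative RT-PCR on the brain. Run it on mice that decline late too, and report delayed disease where loads resemble those of sick controls. Healthy survivors can carry a little viral RNA, which does not establish infectious virus.

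I recommend going ahead with the longer booking.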